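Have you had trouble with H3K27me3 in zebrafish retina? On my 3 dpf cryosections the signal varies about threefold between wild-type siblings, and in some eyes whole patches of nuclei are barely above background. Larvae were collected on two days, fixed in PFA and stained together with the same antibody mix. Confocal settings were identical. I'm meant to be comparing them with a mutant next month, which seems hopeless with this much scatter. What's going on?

My best bet is uneven antibody access caused by fixation. I have no bench experience of my own, but patches of blank nuclei in wild types look technical, and histone epitopes are sensitive to crosslinking. Staining together won't undo differences in fixation time, temperature or PFA age between your two collections.

First, sort your existing measurements by collection day, then by slide. A split by day implicates fixation. Next, costain spare sections for H3K27me3 and total H3, using different host species, with and without retrieval in 10 mM citrate, pH 6, for 15 minutes at about 95°C. If both signals vanish in the same patches and retrieval restores them, you have masking. Use adhesive slides and dry the sections well beforehand so they stay on.

The next suspect is uneven staining from drying, bubbles or residual OCT, particularly if patches fall in different places on adjacent sections. Wash out the OCT, permeabilise in 0.5% Triton for 20 minutes and incubate overnight at 4°C in plenty of antibody in a humid box. If signal instead fades with depth, cut 10 µm sections and image a consistent distance below the surface. Differences that follow retinal layers or the ciliary margin in every eye, with even H3, may be real, so compare matching regions.

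For the mutant, fix stage-matched larvae in one batch of fresh 4% PFA for a timed two hours at room temperature, with rocking. Pilot this on wild types now, and try one hour if patches persist. Embed mutants and siblings in the same block so that they share every slide. Measure H3K27me3 relative to H3 within nuclear masks, treating each larva as one replicate, across at least three clutches. That ratio won't rescue blank patches, so solve those first.

If the scatter remains, a western blot of pooled dissected eyes, normalised to H3, will test for a global change.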